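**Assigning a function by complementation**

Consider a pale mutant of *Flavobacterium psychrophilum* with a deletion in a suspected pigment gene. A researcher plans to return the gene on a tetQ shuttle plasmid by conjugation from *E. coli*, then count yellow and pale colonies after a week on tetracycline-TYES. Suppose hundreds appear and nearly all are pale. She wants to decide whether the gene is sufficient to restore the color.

A failure to complement means something only in cells that contain the plasmid, and growth on tetracycline does not establish that they do. *F. psychrophilum* can form hundreds of false-positive colonies on this selection in 6–7 days, even after mating with a plasmid-free donor. The behavior is established for strain THCO2-90 on TYES, and the same precaution should be the default for this mutant. Its pale colonies could be recipients that never received the gene.

The experiment should use gentamicin selection, which largely prevents the background at the cost of one cloning step. In both the complementing plasmid and the empty vector, the tetQ coding sequence is replaced by the gentamicin marker from pZXL5, with the expression signals retained and the constructs sequenced. A third mating uses the donor with no plasmid at all. All three are spread at equal density on TYES with 10 µg/mL gentamicin, under conditions that remove the donor. At 18°C, transconjugants appear in about 3–4 days, while the third plate should be blank.

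The researcher should confirm clones by plasmid extraction and judge the gene by comparing their color with that of confirmed empty-vector clones.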